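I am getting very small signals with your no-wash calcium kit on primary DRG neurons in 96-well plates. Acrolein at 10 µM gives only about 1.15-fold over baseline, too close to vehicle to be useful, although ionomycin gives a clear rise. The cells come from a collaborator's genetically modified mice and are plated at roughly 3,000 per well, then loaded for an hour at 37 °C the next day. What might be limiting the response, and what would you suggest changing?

First, ask your collaborator exactly what the modification is. Acrolein acts through TRPA1, so a Trpa1 knockout, or a line lacking those neurons, would give this result with a working kit. The clear ionomycin rise suggests that loading and detection are adequate.

If TRPA1 is intact, the likeliest limit is well averaging. Only around a quarter to a third of the neurons usually respond, whereas ionomycin raises calcium in every cell, including glia. Image individual cells if you can. Otherwise, concentrate 5,000 to 10,000 neurons in a central, laminin-coated spot or use half-area plates, and read from the bottom every second or so.

Next, consider the acrolein, which is volatile and polymerises, and is submaximal at 10 µM. Dilute fresh material in serum-free buffer just before addition, working in a fume hood, and try 10, 30 and 100 µM.

One plate should separate these possibilities. Test wildtype and modified cells with vehicle, acrolein, 100 µM mustard oil, 1 µM capsaicin and 50 mM KCl in separate wells. Responses to acrolein and mustard oil in wildtype alone implicate the genotype, and a wildtype response to mustard oil but not acrolein implicates your stock. If the line lacks TRPV1, some TRPA1 responses may be weaker even though mustard oil works; this varies between labs and agonists, so check the acrolein series against wildtype. Weak KCl responses point to too few healthy neurons. If vehicle itself causes a rise, slow the dispensing, as these neurons are mechanically sensitive and detach easily.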